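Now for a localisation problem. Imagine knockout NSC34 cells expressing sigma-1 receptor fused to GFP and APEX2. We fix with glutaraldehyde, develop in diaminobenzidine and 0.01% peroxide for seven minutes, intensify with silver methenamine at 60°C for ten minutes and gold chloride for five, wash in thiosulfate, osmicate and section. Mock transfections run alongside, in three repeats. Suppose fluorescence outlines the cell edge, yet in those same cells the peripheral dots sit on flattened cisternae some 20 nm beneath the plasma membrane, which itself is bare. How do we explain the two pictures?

Compare the length scales first. Your fluorescence resolves roughly 200–250 nm, about ten times the gap between those cisternae and the plasma membrane. Receptor in either place would give the same bright outline, whereas electron microscopy separates them easily.

Could the dots be independent of the tag? Endogenous peroxidases can oxidise diaminobenzidine, and hot silver can nucleate spontaneously. But background would have to supply most of the dots while selecting these cisternae in fluorescent cells. Peroxidase background mainly affects peroxisomes and mitochondria, stray metal should be more widespread, and your mocks would reveal either. It is an unlikely explanation.

Could the product have moved? Seven minutes is ample for a small molecule to cross 20 nm, but oxidised diaminobenzidine polymerises rapidly in the crosslinked cytoplasm, typically spreading by roughly tens of nanometres or less. That could blur the label, but would hardly strip its source membrane bare and coat only the neighbour.

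Both pictures most likely show the same receptor pool, in subsurface endoplasmic reticulum cisternae closely apposed to the plasma membrane. The fluorescence merely looks like surface labelling because of the diffraction limit, and the fusion protein is not detectably in the plasma membrane itself.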